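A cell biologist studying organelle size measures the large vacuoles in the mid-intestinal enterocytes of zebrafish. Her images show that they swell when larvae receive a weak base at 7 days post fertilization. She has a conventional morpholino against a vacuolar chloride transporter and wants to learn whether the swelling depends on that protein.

Oligo reaching the cytosol equals the amount engulfed multiplied by the fraction escaping endosomes. A small fraction suggests that carriers are essential, but these enterocytes engulf so much that the product can suffice. Existing protein must then decay, so delivery must precede the challenge, although egg injection is too early to last.

Hence, bathe day 6 larvae in 20 µM plain morpholino for 24 hours and throughout base exposure. Expect partial knockdown, confined to that segment. Compare its vacuoles with those of control-oligo siblings and, since evidence is sparse, verify protein loss there.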